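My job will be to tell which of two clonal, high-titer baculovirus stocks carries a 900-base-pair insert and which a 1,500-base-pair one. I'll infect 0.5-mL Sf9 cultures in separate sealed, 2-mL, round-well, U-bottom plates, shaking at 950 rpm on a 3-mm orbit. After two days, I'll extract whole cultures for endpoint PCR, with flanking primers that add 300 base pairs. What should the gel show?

Splashing between neighboring wells would be the obvious fear, but each virus has its own sealed plate.

I do notice that the cells will enlarge under fairly gentle mixing, and wider particles sink more readily. Infected Sf9 need about 1,200 rpm in this format, so mine may well settle. If I were comparing titers or preparing stocks, that would make the results unreliable.

To mislead me, though, settling would have to affect what I read. It can change how much viral DNA accumulates, but not the distance between the primers. Extracting the whole culture also recovers any cells on the bottom, and PCR needs little template.

I expect bands of 1,200 and 1,800 base pairs, perhaps unequal in brightness. I'll run the plates as planned and assign the stocks by band position.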